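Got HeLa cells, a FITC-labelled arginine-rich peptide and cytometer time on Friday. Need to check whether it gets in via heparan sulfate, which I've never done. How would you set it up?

I'd compare uptake after heparin competition and heparinase treatment.

1. Seed 50,000 cells per well in 24-well plates on Thursday.
2. Prepare triplicates of untreated cells, peptide alone, peptide premixed with heparin (1, 10 and 100 µg/mL), and peptide after heparinase I/III (about 5 mIU/mL each, one hour, 37°C). Check units, since one IU is about 600 Sigma units.
3. Incubate with 2 µM peptide, serum-free, for one hour at 37°C.
4. Wash with 0.5 mg/mL heparin and trypsinise for ten minutes to remove surface peptide.
5. Keep cells cold and record median FITC from 10,000 live singlets. Don't fix, as this redistributes peptide.

A drop with both treatments supports heparan sulfate dependence, whereas heparin alone could just sequester peptide. Judge competition at 100 µg/mL, where heparin is in excess. Lower doses may inhibit or raise uptake. A rise probably reflects endocytosed aggregates and doesn't rule out dependence. Without heparinase, inhibit sulfation with 30 mM sodium chlorate from Wednesday.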